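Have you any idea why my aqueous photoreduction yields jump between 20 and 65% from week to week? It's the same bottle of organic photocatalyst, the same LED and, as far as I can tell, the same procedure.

My best bet is variable residual oxygen, which quenches the excited catalyst and intercepts the reduced form. Here is the order I'd check things in.

1. Oxygen gets in through short purges and reused septa. Sparge a few millilitres with argon or nitrogen for 15 to 20 minutes at a fixed flow, use new septa, and add volatile components afterwards.
2. The donor may be ageing, particularly if it is ascorbate, a thiol or an amine. Make solutions daily and measure the final mixture's pH, since protonation controls donor reactivity.
3. The catalyst may be dispersing differently. Fix the stock concentration, cosolvent fraction, addition order and standing time, then compare absorption spectra before irradiation.
4. Light and temperature can vary with the same LED. Clamp the vial position, keep volume and stirring constant, and use a fan or water bath.

To separate these, run duplicates on one day with your usual procedure, with rigorous degassing, and with fresh solutions. Whichever change restores the yield points to the cause. Scatter between duplicates suggests leaks or positioning.

If everything agrees that day, repeat the following week and put a known amount of product through your workup with an internal standard to check recovery. Recording an early time point also helps distinguish a delayed start, typical of oxygen, from a uniformly slow reaction.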